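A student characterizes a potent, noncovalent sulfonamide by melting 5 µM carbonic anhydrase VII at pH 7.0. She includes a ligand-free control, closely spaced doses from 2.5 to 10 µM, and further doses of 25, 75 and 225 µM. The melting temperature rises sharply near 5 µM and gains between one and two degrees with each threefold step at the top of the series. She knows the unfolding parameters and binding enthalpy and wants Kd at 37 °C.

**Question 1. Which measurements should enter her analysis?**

She should fit all of them with the standard equilibrium model, allowing for ligand depletion. The sharp rise near 5 µM reflects the protein filling with inhibitor. Beyond that, extra free inhibitor continues to favor the folded state, so the melting temperature, Tm, keeps increasing. Her upper doses behave as theory predicts and help determine Kd.

**Question 2. When would she need to leave the upper doses out?**

Some reversible picomolar ligands produce a Tm that levels off at one equivalent, possibly because dissociation lags behind heating. Fitting such a plateau makes affinity appear too low. The empirical remedy is to pass the model through the ligand-free and first saturated points, then compare intrinsic constants with a run at a pH that weakens binding.

Her Tm is still climbing at 45 equivalents, so that problem is absent. Potency alone is no reason to discard measurements.

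**Question 3. How does she obtain the number?**

First, she confirms the active protein concentration, Pt, and expresses concentrations in molar units and temperatures in kelvin.

Second, she takes T₀ from the control and fixes the unfolding enthalpy ΔHu and heat capacity change ΔCp in these expressions:

ΔGu(T) = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

Ku(T) = exp(−ΔGu/RT)

Third, she fixes the binding enthalpy ΔHb to describe how affinity varies with temperature:

Kd(T) = Kd(310.15) exp[(ΔHb/R)(1/T − 1/310.15)]

Fourth, she solves the following equation numerically for Tm at every total ligand concentration, Lt, adjusting Kd(310.15) to give the best overall match:

Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

Finally, she checks that the residuals show no trend and reports the whole-curve value, allowing about a factor of two for assay uncertainty.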